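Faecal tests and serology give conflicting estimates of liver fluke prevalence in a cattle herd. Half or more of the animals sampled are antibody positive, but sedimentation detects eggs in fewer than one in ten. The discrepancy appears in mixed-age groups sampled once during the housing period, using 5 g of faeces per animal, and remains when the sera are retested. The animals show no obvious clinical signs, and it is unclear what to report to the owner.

These results are compatible, and the pattern is common in cattle. I would tell the owner: "Liver fluke is present in the herd. At least half of the animals tested have been exposed, though older ones may have picked it up years ago on other fields. Fewer than one in ten were detectably passing eggs. The proportion currently infected probably lies between those figures. Growth or milk yield can suffer even when cattle look well."

The likeliest reason for the gap is that sedimentation misses light infections. Cattle shed few eggs, irregularly, and a single 5 g sample can miss half or more of lightly infected animals. In untreated cows, a few flukes surviving from heifer grazing can apparently sustain antibodies for years while producing hardly any eggs. Next, antibodies persist for months after treatment or natural clearance. Finally, if sampling was early in housing, some flukes would have been immature, since antibodies appear at two to four weeks but eggs take ten to twelve. There is no need to run the sera again.

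Start by sorting the numerical results by age, last flukicide and housing date. Modest antibody levels that decline with age suggest lingering infection, while consistently high levels in old cows, with several shedding eggs, suggest reinfection. Antibodies in untreated homebred animals after their first grazing season point to infection acquired on the farm that year, provided they are over about six months old and have lost their maternal antibody.

Then resample about 20 seropositive animals at least 12 weeks after housing and before dosing, using coproantigen ELISA and sedimentation of two or three 10 g portions each. Many new positives would mean that light or immature infections were missed. If both tests stay mostly negative, past infection or very small burdens are more likely. Where coproantigen is unavailable, the larger sedimentation is a good substitute, and abattoir liver reports are a cheap cross-check.

If active infection is widespread, or retesting is impractical, have the farm's vet treat the exposed groups before turnout, matching the product to fluke age and observing milk and meat restrictions. If it is limited, treat the positives or their group, and monitor first-season grazers by serology each autumn.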